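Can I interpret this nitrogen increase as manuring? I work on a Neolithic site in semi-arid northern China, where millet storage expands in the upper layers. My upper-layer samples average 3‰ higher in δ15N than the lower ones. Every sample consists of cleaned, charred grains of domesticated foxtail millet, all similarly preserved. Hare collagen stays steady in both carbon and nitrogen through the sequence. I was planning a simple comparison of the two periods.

Yes, your planned comparison is appropriate. Treat each separate deposit as a replicate, calculate the difference between period means, and give its confidence interval. Apply the same charring allowance throughout. A clear increase, with the hares unchanged, supports heavier manuring, although a move to naturally enriched soils or old middens could look similar.

The complication in your region arises with consumers that shift from C3 to C4 food. Wild C4 herbs there may have δ15N about 2‰ above adjacent C3 herbs, or roughly 1–5‰ by species, so a change of pasture can imitate manured fodder. For livestock, you would first deduct that gap multiplied by the change in dietary C4 proportion. The gap has not appeared consistently elsewhere, so verify it on unmanured local vegetation if you later study the herds.

Your samples, though, are grains of a single crop species in both periods. There is no changing mixture of C3 and C4 plants behind your numbers. Use the 3‰ as it stands, and see whether the associated weed seeds also suggest richer fields.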